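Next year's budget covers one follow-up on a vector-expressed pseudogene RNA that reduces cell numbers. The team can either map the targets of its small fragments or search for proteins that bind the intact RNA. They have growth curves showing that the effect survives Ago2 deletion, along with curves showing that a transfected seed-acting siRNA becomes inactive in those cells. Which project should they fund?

Most would dismiss RNAi and fund the protein search. But seed repression reflects contributions from four Argonautes, and deletion removes one. What remains depends on loading into the others, which may vary with delivery. Hence a transfected siRNA can fail while expressed shRNAs still work.

It follows that controls must share the pseudogene's delivery. Express two seed-acting shRNAs and a scramble comparably in both genotypes. Rescue of both shRNAs, with the pseudogene still active, favors the protein search. Otherwise, both projects remain candidates. Published experience is mixed, so check before spending.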